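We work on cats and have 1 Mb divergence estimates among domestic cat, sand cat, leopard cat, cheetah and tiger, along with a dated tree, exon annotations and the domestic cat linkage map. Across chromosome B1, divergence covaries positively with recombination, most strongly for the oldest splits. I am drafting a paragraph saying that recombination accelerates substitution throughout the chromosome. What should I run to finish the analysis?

Test the word "throughout" first, because the middle of B1 could show the opposite sign. Slightly faster substitution in heavily recombining terminal windows is enough to produce your result while hiding a negative trend between them.

Draw divergence profiles from your youngest pair to your oldest. If the tips lift progressively, drop the outer quarter on each side and recalculate every covariance. Repeat with boundaries on either side of where the lift starts. Then plot trimmed and untrimmed values against node age. Keep to covariance, since the denominator of a correlation also grows with age. For intervals, resample identical genomic blocks across pairs, remembering that your tiger comparisons are near duplicates.

Should the trimmed values lie below zero and sink with age, write that interior substitution is slower where recombination is higher, and give the chromosome-wide result separately. Offer purifying selection as an interpretation after examining exon density and GC content. Other groups' results are mixed, so see whether the remaining cat chromosomes agree before generalizing.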